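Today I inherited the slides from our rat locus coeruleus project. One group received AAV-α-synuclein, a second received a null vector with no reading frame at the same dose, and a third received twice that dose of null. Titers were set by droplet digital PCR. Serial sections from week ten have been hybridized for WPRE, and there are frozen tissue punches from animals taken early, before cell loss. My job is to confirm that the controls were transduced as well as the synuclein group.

Map how far the label extends, and run vector DNA on those punches. That is my plan, because darkness of staining would mix delivery with the fate of the RNA. I expect solidly filled neurons with synuclein and light stippling with the null, whose transcript may be trapped in nuclei or short-lived. Even the double dose could look weaker than a synuclein group that has lost many neurons.

For the map, I need a threshold that picks up individual grains above uninjected background. I will ring the area holding labeled cells at each level, sum the portions inside the locus coeruleus, and divide by its summed area. The higher null dose should reach farther, perhaps into neighboring tissue. For the punches, I will compare vector copies per host genome between the equal-dose groups.

Stippling across the whole target counts as a good injection, whereas blank or off-target sections need investigating. Density is useful only among rats given the same construct. Since support for this expectation is slim, I will verify the two patterns in counterstained cells.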